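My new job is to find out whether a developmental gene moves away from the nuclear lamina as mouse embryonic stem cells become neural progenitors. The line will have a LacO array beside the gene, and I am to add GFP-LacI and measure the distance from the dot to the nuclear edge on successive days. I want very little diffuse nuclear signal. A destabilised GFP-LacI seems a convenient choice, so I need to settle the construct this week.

Equal background does not guarantee equal spot brightness. In budding yeast, putting the CLN2 degron on N-terminally tagged GFP-LacI darkens the nucleus, yet the spots are about 15 times weaker than with stable protein expressed weakly enough to give the same background. That has not been established for mouse cells or other degrons, so for me it is a risk to design around. If my dots did fade, I would be measuring distances only in the cells where I could still find them.

I should therefore try turning down production first, using degron-free GFP-LacI and a weak promoter that stays active through differentiation. To learn whether the destabilised version is acceptable, I will make a few independent lines of each, holding the array, GFP position and imaging settings constant. I will compare spot intensity between cells with the same nuclear background, at the low level I mean to use. Similar spots would let me keep either, while clearly brighter stable spots would rule out the degron. I am ordering the stable, weakly expressed construct as my default.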